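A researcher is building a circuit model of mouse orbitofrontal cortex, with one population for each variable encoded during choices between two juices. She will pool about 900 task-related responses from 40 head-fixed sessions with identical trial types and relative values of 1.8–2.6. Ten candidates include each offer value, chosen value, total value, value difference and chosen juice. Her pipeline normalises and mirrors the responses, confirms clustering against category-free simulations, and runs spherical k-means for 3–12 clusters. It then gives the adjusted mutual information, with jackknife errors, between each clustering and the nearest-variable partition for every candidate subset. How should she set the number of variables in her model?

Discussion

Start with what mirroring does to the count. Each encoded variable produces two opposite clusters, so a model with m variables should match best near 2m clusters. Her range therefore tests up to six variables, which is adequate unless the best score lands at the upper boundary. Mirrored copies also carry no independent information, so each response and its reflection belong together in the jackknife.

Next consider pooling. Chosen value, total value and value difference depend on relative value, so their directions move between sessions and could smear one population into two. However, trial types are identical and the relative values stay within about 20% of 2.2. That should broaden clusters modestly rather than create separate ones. But what does broadening do when candidates are strongly correlated, as chosen and total value are? Their clusters are already neighbours, so they can merge. A small subset may then match a coarse clustering very well, while the true set must draw boundaries through overlapping clouds and scores lower. The peak in adjusted mutual information therefore risks undercounting, and jackknife errors cannot reveal a consistent bias.

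She should set the number separately, by regressing responses on the candidates and adding variables while each explains a worthwhile further share, say 5% of responses. The clustering can then show which subset fits best at that size. Running simulated populations with known variables and her own noise and session variability through the pipeline will show how many it tends to lose.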